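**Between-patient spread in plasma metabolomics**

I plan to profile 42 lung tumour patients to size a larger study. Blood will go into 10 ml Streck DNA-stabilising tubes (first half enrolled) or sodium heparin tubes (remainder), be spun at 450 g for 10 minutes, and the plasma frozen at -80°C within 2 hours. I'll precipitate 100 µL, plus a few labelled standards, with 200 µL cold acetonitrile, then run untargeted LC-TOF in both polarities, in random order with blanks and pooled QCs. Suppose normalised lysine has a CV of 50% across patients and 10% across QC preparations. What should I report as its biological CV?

The usual calculation subtracts analytical variance from total variance: √(50² − 10²) gives a biological CV of about 49%. That assumes the QCs capture all the technical variation. However, pooled QCs are made after collection, so they cannot reveal differences introduced by the blood tubes.

Those differences could be large here. Streck DNA tubes contain a fixative-type preservative, generally understood to release formaldehyde, and lysine has two primary amines that can react with it. The additives can also alter ionisation. Half your samples get this treatment and half do not. Random run order cannot undo it, and labelled standards added at extraction cannot correct earlier losses.

As a rough illustration, a twofold difference between tube types would by itself produce a CV of about 33% across two equal groups. Your 50% total would then correspond to a biological CV near 35%, and using 49% would roughly double the calculated size of the larger study. The actual shift is unknown, and because tube type follows enrolment order, it is also mixed up with storage time and any change in the patients recruited.

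You should therefore not report 49% as biological. Use one tube type throughout, preferably heparin. If the samples are already collected, calculate the CV among the 21 heparin patients alone, subtract the analytical variance, and report that estimate with its confidence interval. The combined 50% describes patients and collection methods together.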